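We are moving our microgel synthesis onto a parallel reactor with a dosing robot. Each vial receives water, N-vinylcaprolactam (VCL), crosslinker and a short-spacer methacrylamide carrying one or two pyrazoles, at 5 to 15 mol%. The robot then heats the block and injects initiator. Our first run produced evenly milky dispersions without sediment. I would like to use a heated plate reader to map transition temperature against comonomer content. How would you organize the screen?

Build the map on measured composition, because the robot's dosing table may badly misdescribe your particles. These fast-reacting monomers carry hydrophobic groups near the backbone, and in batch polymerization they can keep VCL out instead of becoming coated with it. Expect more enrichment with higher loading and more pyrazoles. Roughly double the intended content is plausible, and your richest vials may hold almost pure comonomer particles. Those would look perfectly milky while offering no transition to fit.

1. Dialyze every product and dry a portion. Record proton NMR on a known mass in deuterated chloroform with weighed benzyl benzoate.
2. Select a pyrazole resonance above 6 ppm, clear of the standard. Divide its integral per proton by the standard's integral per proton, then multiply by the moles of standard to obtain comonomer moles, n.
3. Ignoring crosslinker, obtain VCL moles from v = (m − nM)/139.2, where m is the sample mass in grams and M is the comonomer molar mass. Use n/(n + v) as your horizontal axis.
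4. Before booking the reader, compare light-scattering sizes at 20 and 50 °C. Label samples with constant size and no poly(VCL) resonances as unresponsive. Flag growing size and polydispersity as likely aggregation, which also alters turbidity.
5. Reprogram the robot to initiate VCL and crosslinker first and dispense comonomer about three minutes later. This only lessens enrichment, so tune the timing by NMR. Check particle shape by microscopy afterward.
6. Include long-spacer pyrazole methacrylates if you can. They are the better route to matching the feed across your range, although it is unsettled how much of the benefit comes from the spacer and how much from the polymerizable group.
7. Run heating and cooling turbidity scans on the products that contain VCL. Verify collapse by checking that poly(VCL) NMR signals fade in warm heavy water.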